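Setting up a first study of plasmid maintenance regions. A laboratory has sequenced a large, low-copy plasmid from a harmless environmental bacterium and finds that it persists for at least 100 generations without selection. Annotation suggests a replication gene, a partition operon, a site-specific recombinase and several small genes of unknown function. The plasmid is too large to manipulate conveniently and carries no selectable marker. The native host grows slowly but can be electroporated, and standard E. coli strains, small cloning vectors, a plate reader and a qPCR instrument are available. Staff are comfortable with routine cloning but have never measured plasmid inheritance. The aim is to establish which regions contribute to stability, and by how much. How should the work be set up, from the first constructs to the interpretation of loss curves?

Build a small, marked version of the plasmid's replicon, then add candidate regions back and measure how much each reduces loss in the native host.

Start by testing the host's antibiotic sensitivities. Clone the replication gene with about 1 kb on either side into a suitably marked E. coli vector that cannot itself replicate in the host. Use a plasmid-free recipient, because the resident plasmid would compete with the constructs. Selecting for the mini-replicon often displaces it, after which unselected growth yields cured cells, confirmed by PCR. Failing that, use a plasmid-free relative.

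Next, add the partition operon with its centromere-like site, the recombinase with its resolution site, and the small genes, separately and together. Keep flanking DNA and adjacent small gene pairs intact, as these may be toxin-antitoxin modules. Sequence every construct.

If the partition operon is type IA, its ParB can spread from the centromere-like site and may silence nearby replication or marker genes, masking stabilisation. Flank the whole cassette with lac operators so that bound LacI can act as a roadblock, put lacIq on the backbone to supply enough repressor, and omit IPTG. This may not carry over from E. coli, so compare empty and cassette-bearing vectors with and without lacIq in your host.

Grow four independent transformants of each construct under selection, wash, and dilute a thousandfold into antibiotic-free medium. Each full regrowth represents ten generations, however long it takes. Sample at the start and every passage for 50 to 100 generations, plating without selection and patching 100 to 200 colonies onto antibiotic. Check a few sensitive colonies by PCR. Pilot the bare replicon first, since it must be measurably unstable for any improvement to show.

Plot the logarithm of the plasmid-bearing fraction against generations, fit each replicate's initial slope, and report fold stabilisation with confidence intervals. For scale, 1% loss per generation leaves about 37% after 100 generations. If no loss appears, report an upper limit. Steepening curves suggest that plasmid-free cells grow faster, so compare growth rates in the plate reader, while plateaus suggest integration or adaptation.

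Finally, measure copy number by qPCR against a chromosomal gene, because extra copies alone improve retention. Partition systems should stabilise without raising it, recombinases should reduce multimers on gels of uncut DNA, and toxin-antitoxin modules should impair cells that lose the plasmid. Confirm each contribution by inactivating it in the combined construct.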